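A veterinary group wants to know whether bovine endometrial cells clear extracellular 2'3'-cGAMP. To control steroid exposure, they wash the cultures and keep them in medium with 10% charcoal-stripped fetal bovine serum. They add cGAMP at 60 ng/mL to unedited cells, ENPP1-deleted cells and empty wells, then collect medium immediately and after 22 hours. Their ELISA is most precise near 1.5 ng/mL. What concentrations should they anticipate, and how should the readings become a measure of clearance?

Treat serum and cells as parallel routes of loss, each approximately first order at low substrate concentration:

C(t) = C(0) × exp[−(s + c)t].

Here s is the serum's rate constant and c is the cells'. The prediction hinges on s, which soluble ENPP1 makes large in ordinary FBS. Since charcoal is meant to adsorb small molecules, one might carry that value over. Yet preserving total protein need not preserve a given enzyme's activity, and stripped FBS can fail to hydrolyze cGAMP. The working value is therefore s ≈ 0.

Empty wells have c = 0, and deleted cells should have c ≈ 0. Both give C(22 h) ≈ 60 ng/mL, requiring a dilution of 60/1.5 = 40-fold, just as at the start. For unedited cells c is unknown, so add fourfold and undiluted samples.

Now define recovery as R = C(t)/C(0). Dividing cancels the serum term, leaving cellular clearance:

1 − R(cells)/R(empty) = 1 − exp(−ct).

The negligible s rests on a report about one product. Verify it for your bottle by confirming that R(empty) is near one.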